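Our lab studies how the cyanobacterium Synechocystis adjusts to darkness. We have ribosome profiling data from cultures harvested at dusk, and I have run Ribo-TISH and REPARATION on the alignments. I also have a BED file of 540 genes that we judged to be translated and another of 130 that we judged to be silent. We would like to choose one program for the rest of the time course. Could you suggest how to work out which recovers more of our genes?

Decide first what counts as recovering a gene, because that choice can determine the winner. On bacterial data, Ribo-TISH often reports short fragments inside genes. Counting any overlap gives these full credit, and so does matching stop codons, since a tiny in-frame fragment ends where its gene ends. Loose matching can inflate sensitivity roughly tenfold.

1. Put your labels and each program's predictions in stranded BED files, using coding-region coordinates.

2. Require a single prediction to cover at least 70% of the gene, and the gene to cover at least 70% of that prediction:

   `bedtools intersect -u -s -f 0.7 -r -a dusk_translated.bed -b calls.bed | wc -l`

   The `-f 0.7` option excludes fragments, `-r` excludes overlong calls, `-s` requires the same strand, and `-u` counts each gene once. Divide by 540 for your main sensitivity figure.

3. Rerun with `-f 0.01` and `-f 0.9`, and report all three values for each program. Similar values suggest that its ORF lengths are about right. If they fall steeply, open the genes that pass only at 1% in a genome browser and look for nested fragments or overlapping neighbors.

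4. If you need the correct reading frame, demand a shared stop as well as the overlap.

5. Apply the same rule to the silent genes. Specificity is the number left unmatched divided by 130, and it will expose a program that gains sensitivity by calling nearly everything. Leave calls outside both lists unscored, since you do not know their status.

Choose using sensitivity and specificity at 70%. That cutoff is a convention that tolerates moderately different starts, and it has not been shown to be optimal. Evidence on the size of the inflation is limited, so let your own three values guide you. Confirming exact starts or real internal ORFs would take further evidence, such as initiation-site profiling.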